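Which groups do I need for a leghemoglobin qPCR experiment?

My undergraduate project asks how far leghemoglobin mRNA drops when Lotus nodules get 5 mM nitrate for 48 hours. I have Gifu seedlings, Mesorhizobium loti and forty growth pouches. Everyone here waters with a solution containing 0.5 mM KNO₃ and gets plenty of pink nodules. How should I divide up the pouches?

Most people would compare the house solution with 5 mM, but that can understate the drop. Even two days at 0.5 mM can remove roughly one-third to two-thirds of Lotus leghemoglobin transcripts, so good nodulation does not guarantee an unrepressed control.

Water every pouch with nitrogen-free solution from inoculation, since working nodules will feed the plants. After four weeks, assign ten pouches each to no addition, 0.5 mM KNO₃, 5 mM KNO₃ and 5 mM KCl as a salt control. Harvest together 48 hours later, and express each gene relative to the no-addition group.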